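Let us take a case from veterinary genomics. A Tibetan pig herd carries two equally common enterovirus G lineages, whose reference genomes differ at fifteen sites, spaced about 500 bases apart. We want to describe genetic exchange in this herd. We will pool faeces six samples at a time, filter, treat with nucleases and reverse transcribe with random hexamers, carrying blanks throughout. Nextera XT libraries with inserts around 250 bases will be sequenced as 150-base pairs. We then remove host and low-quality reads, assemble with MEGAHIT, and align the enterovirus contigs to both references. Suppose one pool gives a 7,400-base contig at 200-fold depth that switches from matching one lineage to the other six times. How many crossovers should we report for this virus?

Let's imagine we report six crossovers and turn out to be wrong, despite clean blanks and excellent depth. Which step could have fooled us? The assembler might have joined unrelated viruses, but that needs shared sequence, and a contig matching enterovirus G throughout makes it very unlikely.

Joining our two lineages is much easier. They are identical for about 500 bases between informative sites, whereas our fragments span about 250. Almost no read pair covers two sites, so the data say almost nothing about which alleles share a genome. MEGAHIT sees fifteen separate bubbles and generally keeps the better-covered branch of each. If the lineages are similarly abundant, local fluctuations decide each choice. More depth cannot supply the missing linkage.

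How likely is a mixture? If all six animals shed one lineage or the other independently, about 97% of pools would contain both, although their loads could differ. With a balanced mixture, fourteen intervals, each with an even chance of switching, give about seven switches without any recombination. Our six fit that well.

We should therefore report no demonstrated crossovers, since the contig is most likely an assembly mosaic of the two lineages. This does not show that recombination is absent. We can map the reads back and inspect all fifteen sites: both alleles at substantial frequencies would confirm a mixture, whereas nearly fixed, alternating alleles would support a real recombinant. To count crossovers in a mixture, we need long reads from individual animals, with a mixed-parent control for template switching during reverse transcription and PCR.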